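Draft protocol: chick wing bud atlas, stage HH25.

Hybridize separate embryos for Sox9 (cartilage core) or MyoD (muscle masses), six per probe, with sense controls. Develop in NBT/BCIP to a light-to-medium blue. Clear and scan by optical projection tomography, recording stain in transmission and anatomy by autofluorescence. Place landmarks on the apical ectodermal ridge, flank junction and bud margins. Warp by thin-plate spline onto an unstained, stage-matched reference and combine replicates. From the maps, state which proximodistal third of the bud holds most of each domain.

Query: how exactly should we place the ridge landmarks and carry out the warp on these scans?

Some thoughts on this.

The required accuracy is set by the final claim. An HH25 wing bud is roughly 1.5 to 2 mm long, so each third spans at least 500 µm. The ridge is a few tens of micrometres thick, close to the practical resolution of the scan, and may look indistinct. However, it follows the distal rim, so using that rim should misplace a point by only about a tenth of one third.

Dense NBT/BCIP can block light and mask autofluorescence, but this staining is moderate and both domains lie beneath the surface that carries the landmarks. Clearing shrinkage should be largely absorbed by registration to an identically cleared reference. Ridge and margin points lie nearly in one plane, which would constrain thickness poorly, but the flank junction supplies dorsal and ventral points, and residual error in thickness has little effect on proximodistal position. None of these effects is likely to change the assignment, so the protocol can go ahead as drafted.

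Working in the autofluorescence volume, mark the anterior, posterior, dorsal and ventral flank junctions, and define the axis from their centre to the distal tip. Place one ridge landmark at that tip and two or three on each side at fixed fractions of the rim length toward the flank, centring each on the apex in a perpendicular section. Add anterior, posterior, dorsal and ventral margin points at one third and two thirds of the length.

Align each scan to the reference with an affine fit, compute the three-dimensional thin-plate spline, and apply the same transformation to the stain channel. Threshold against the sense controls, calculate each embryo's fraction of domain volume in each reference third, and average the six maps per probe. Report the third with the largest share and the spread among embryos, calling it a tie where neighbouring thirds are indistinguishable.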